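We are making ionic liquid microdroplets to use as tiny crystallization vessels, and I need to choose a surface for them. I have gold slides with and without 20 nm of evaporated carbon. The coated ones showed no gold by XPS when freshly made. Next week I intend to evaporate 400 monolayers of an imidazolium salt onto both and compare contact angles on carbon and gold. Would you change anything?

Yes, add lower doses and examine the carbon afterward. The liquid itself can lift an initially complete coating, leaving your supposed carbon droplets on gold. Carbon this thick can fail on indium tin oxide by 100–200 monolayers, and you must determine the limit on gold yourself.

Try 25, 50, 100, 200, and 400 monolayers. Use high-magnification SEM to seek torn carbon or uncovered metal between droplets, consulting undosed slides, and verify by AFM that suspected holes are about 20 nm deep. Compare angles only at a matched dose where the coating remains unbroken.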